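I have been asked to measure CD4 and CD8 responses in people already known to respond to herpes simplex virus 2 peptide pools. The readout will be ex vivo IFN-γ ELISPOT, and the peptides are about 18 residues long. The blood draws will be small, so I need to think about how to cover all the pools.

Most people would halve the sample and deplete one subset from each half. That throws away usable CD8 cells: for these responses, cells still on M-450 anti-CD8 Dynabeads give roughly the same counts as a CD4-depleted preparation. One separation therefore halves my blood requirement. I cannot reverse it, since bead-selected CD4 cells lose signal, and other beads or antigens would call for a side-by-side comparison first.

I will select with anti-CD8 once, then test the bound fraction for CD8 at 3.3 µg/ml per peptide and the unbound fraction for CD4 at 0.33 µg/ml.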